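Antithrombin binding is meant to show whether cells carry 3-O-sulfate, a modification of the sugar chain heparan sulfate. I read that it recognises only certain arrangements, so deleting an enzyme can abolish binding while most of the modification survives. My general note is that losing the recognisable fraction can look like losing everything.

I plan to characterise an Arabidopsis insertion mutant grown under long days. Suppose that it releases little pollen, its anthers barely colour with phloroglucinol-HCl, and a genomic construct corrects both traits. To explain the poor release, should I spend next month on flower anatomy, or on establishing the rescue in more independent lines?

I would again be judging a whole material by one reactive part, which can vanish while the rest stays. Phloroglucinol is my antithrombin, and coniferaldehyde residues are its favoured arrangement. I could overstate lignin loss, then blame an opening defect that doesn't exist.

Anthers can be almost unstained yet keep their lignin autofluorescence, probably through altered composition, and open normally, shedding little because the pollen aborts. The evidence is narrow, but more rescues wouldn't exclude this, as the gene could control each trait separately.

Anatomy wins. With at least three biological replicates per genotype, I'll check toluidine blue sections across stages 11 to 13 for an open septum at 12 and stomium at 13. I'll also Alexander-stain whole anthers for green, aborted grains. Until then, "likely impairs dehiscence" stays out of my draft.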